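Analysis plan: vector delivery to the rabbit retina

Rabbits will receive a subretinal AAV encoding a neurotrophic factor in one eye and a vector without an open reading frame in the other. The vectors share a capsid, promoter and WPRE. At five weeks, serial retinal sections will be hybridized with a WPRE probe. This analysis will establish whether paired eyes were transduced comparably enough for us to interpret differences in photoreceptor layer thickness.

We predict faint dots in control eyes and filled cells in treated eyes, even with equal delivery. RNA that encodes no protein is probably retained in the nucleus or degraded sooner, so densitometry could falsely indicate underdosing.

Doses will be matched by droplet digital PCR. Using pilot and uninjected retinas, we will fix a threshold that detects isolated puncta. On each section we will outline the territory containing labeled cells. Coverage will equal the summed area of that territory within the target region divided by the summed target area. Positive-pixel area will not be used, because it rewards cell filling.

Eyes with absent or misplaced labeling will be reviewed for injection or assay failure. We will neither apply a common intensity cutoff nor normalize thickness to signal. Quantitative comparison of delivery will rest on vector DNA in separate eyes collected before any cell loss.

The prediction has limited support, drawn from brain, and these safeguards are unvalidated. We will therefore check both labeling patterns in the pilot at high magnification with a nuclear counterstain.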